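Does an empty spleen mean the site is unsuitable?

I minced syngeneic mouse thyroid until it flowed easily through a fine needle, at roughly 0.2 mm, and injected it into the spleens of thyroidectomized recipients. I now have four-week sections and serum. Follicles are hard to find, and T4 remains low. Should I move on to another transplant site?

Best answer: Writing off the spleen would blame the site for a loss that your preparation may have caused. Thyroid cut that finely tends to vanish within a month, while pieces of 0.5–0.7 mm can persist. Small fragments seem safer for oxygen supply, but circulation returns in around two days. Injury to follicles and their capillaries probably matters more, although that explanation is untested.

Repeat with the biggest pieces the organ can safely hold. Divide each lobe into about three, trim to 0.7 mm, and suspend 1.5 mg in 75–100 µL of 0.75% hyaluronic acid. Deliver this with a 20G needle. Its opening is only about 0.6 mm, but the tissue deforms enough to pass. Going bigger risks bleeding, and if your pilot mice bleed, drop to 0.5 mm and 23G.

At four weeks, examine serial sections every 50–75 µm for colloid, intact epithelium, and necrosis. T3 and T4 should be about normal by then. Experience across labs is mixed, so run your old preparation alongside at the same mass to check.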